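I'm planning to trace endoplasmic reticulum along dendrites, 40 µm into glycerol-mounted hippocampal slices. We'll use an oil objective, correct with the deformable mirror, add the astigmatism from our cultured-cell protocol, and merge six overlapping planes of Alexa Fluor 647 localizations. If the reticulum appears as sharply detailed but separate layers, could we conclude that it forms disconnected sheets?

You would be joining short height ranges, each measured with a setting chosen for much shallower objects. If the signal for height weakens at depth, each range shrinks towards its own centre, and gaps open between ranges that really overlap.

Your signal is spot ellipticity. At 40 µm, the higher-order spherical aberration that the mirror leaves behind suppresses it, even in glycerol. A continuous network could therefore appear as a pile of slabs, one for each focal plane. You couldn't conclude that it was disconnected, and crisp lateral detail would say nothing about z.

You need more astigmatism at that depth than in cultured cells. Record wx − wy against z near the coverslip, then simulate spots at 40 µm with your own indices and aperture, removing only the modes that your mirror corrects. Fit them with your localization software, and choose the amplitude that reproduces the shallow curve. Apply it after correction. Before the long run, check that spots stretch in perpendicular directions above and below focus, and interpret gaps only once structures shared by adjacent planes coincide.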